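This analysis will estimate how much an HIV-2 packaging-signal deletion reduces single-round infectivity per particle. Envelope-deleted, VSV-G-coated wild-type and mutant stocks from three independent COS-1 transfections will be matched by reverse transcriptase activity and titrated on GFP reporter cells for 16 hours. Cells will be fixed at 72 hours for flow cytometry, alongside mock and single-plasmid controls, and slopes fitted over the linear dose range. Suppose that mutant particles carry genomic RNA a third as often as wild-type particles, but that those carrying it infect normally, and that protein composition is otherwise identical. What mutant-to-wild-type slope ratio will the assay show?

Let's imagine we get the wrong ratio even though every control looks clean, and work backwards. Our slope is green cells per unit of reverse transcriptase, so either the dose or the green cells must have misled us.

We start with the dose. Matching by reverse transcriptase gives the cells fewer mutant genomes, which might look like an unfair comparison. But we want infectivity per particle, and with identical protein composition, equal enzyme activity means equal particle numbers. The missing genomes are the very defect we are measuring. Matching by RNA would erase it and answer a different question.

Next we ask whether a cell could turn green without receiving a genome. If the reporter responds to Tat, then VSV-G-coated particles or vesicles might deliver some Tat protein or carried-over plasmid. Single-plasmid controls could miss this, because it needs the viral construct and VSV-G together. If that background supplied a fraction b of the wild-type slope and were equal in both stocks, we would measure one third plus two thirds of b. A 5% background gives about 0.37, and reaching 0.5 takes a full quarter of the wild-type signal. That is unlikely at dilute doses read at 72 hours, when passively delivered protein has largely decayed and proviruses keep making Tat. A well containing a reverse transcriptase inhibitor active against HIV-2, such as tenofovir, would check it.

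Finally, multiple infections per cell would flatten the wild-type curve first and push the ratio upwards. We are fitting only the linear range, however, and the envelope deletion prevents spread, so little distortion remains.

We should therefore see a mutant-to-wild-type slope ratio of about 0.33. At equal particle numbers, a third as many mutant particles carry a genome and each of those infects normally, giving a true threefold loss of infectivity per particle.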